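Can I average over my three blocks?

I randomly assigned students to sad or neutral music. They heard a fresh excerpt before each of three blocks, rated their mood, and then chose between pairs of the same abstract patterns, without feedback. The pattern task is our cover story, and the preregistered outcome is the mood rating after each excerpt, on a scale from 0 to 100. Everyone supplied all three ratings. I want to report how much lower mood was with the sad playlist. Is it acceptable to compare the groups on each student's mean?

**Best answer**

Yes, compare the means as you planned.

There is a reason to hesitate over averaging in sessions like yours, but it applies when the outcome is the choices. With repeated decisions among the same stimuli and no feedback, a mood effect on behavior can fade across blocks even though each induction still shifts reported mood. Someone testing pattern preferences would want their critical trials in the first block, since later trials could dilute the difference.

Your outcome, however, is the rating taken after each excerpt. The pattern choices never enter your estimate, so a fading effect on them cannot weaken it. Using only the first rating would throw away two useful measurements and tell you about one excerpt, when your question concerns the playlist.

Here is the whole analysis.

1. Apply your preregistered exclusions and average each student's three ratings. This leaves one value per person, so you do not count related measurements as independent.
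2. Plot those values by group, looking for entry errors and for scores piled against either end of the scale.
3. Subtract the neutral group's mean from the sad group's mean. The standard error is √(s₁²/n₁ + s₂²/n₂), where each s is a group's standard deviation of student means and each n is its number of students.
4. Run Welch's t-test, unless you registered another test, and report the difference in scale points with its 95% confidence interval.
5. Show the ratings by block as a descriptive figure, so that readers can see whether the excerpts performed similarly.

Keep the conclusion to what you measured, which is the average difference in self-reported mood just after listening. It would not establish that the playlist influences decisions throughout a session. For the question you registered, all three blocks belong in the analysis.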